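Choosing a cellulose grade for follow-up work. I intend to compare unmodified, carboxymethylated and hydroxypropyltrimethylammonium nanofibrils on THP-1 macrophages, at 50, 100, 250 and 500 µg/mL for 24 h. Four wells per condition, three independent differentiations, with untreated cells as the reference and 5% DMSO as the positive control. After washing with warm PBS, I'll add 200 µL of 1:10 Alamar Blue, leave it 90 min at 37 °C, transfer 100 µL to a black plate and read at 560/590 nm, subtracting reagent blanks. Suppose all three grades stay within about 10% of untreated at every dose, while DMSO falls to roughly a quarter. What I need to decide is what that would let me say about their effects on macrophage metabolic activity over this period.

Your macrophages will spend a day in contact with fibrils, get a brief warm wash, and then have 90 minutes to reduce resazurin. One question is whether they could recover during that last stretch, so that you miss an effect. A rapidly reversible change could fade, but cell loss or substantial mitochondrial damage would not be repaired that quickly, and fibrils that have been taken up or stuck to the membrane stay with the cells. The wash could also remove injured cells, but that would lower the signal and reveal the harm.

Residual fibrils, especially the cationic grade, might also bind some dye or scatter light. However, washing removes most free material, and transferring the supernatant leaves the cell layer and its adherent fibrils behind. To hide real toxicity, interference would have to cancel it closely across a tenfold dose range, which is unlikely. Nor is a signal ceiling a strong concern, since 90 minutes is a short incubation at ordinary cell densities and the DMSO result shows that the assay registers a large loss of activity.

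With those results, you could say that none of the three grades appreciably changed THP-1 macrophage metabolic activity, measured as resazurin reduction after 24 hours at 50 to 500 µg/mL, with all values within about 10% of untreated while the positive control fell by about 75%. That statement covers the 24-hour endpoint and leaves inflammatory activation and longer exposures as separate questions. The assay would give you no reason to prefer or exclude a grade, so you can choose on the material properties your follow-up needs.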